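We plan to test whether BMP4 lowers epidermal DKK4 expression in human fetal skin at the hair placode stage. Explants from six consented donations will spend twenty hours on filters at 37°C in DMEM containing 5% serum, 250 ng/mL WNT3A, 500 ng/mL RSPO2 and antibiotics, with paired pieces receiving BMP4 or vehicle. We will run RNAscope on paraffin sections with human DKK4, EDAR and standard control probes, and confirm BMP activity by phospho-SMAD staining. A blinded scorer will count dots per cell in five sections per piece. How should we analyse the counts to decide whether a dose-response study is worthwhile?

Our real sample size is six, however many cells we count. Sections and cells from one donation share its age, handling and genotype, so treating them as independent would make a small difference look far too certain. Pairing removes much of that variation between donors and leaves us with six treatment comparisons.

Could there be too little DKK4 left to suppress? That depends on what the control pieces experience. DKK4 responds to WNT signalling, and all our explants spend twenty hours in WNT3A and RSPO2. Even if human skin starts with very little, the medium should induce it, and the vehicle counts will show how much. Our conclusion will concern stimulated skin, which is enough for deciding on a follow-up. The planned control probes and phospho-SMAD staining already cover degraded RNA and inactive BMP4.

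The bench work can therefore stand. Since BMP4 might also alter EDAR, we will include all epidermal cells, dividing total dots by total cells to get one value per piece. We will take each donation's log ratio of BMP4 to vehicle and report the geometric mean ratio with a 95% t interval on five degrees of freedom. Our threshold, a judgement fixed before unblinding, is a fall of about 30% with at least five donations moving downward. Meeting it justifies the dose-response study, while missing it with a wide interval is inconclusive.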